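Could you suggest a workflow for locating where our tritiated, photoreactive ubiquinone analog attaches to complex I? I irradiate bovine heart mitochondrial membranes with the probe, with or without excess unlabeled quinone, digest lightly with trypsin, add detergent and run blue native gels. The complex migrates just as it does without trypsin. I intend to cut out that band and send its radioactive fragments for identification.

Analyze the whole lane. A clipped complex can lose a heavily labeled piece in detergent with little change in migration, and that piece would run ahead among other quinone-binding proteins. Support for this is limited, so test it directly.

Run complete lanes, with and without competitor, into a second SDS dimension, and examine the insoluble material too. Identify every competable spot by mass spectrometry, since competition alone cannot establish its parent protein. Then compare your native band with an unfractionated digest of labeled, purified complex. Assign attachment regions using all complex I fragments, wherever they migrated.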